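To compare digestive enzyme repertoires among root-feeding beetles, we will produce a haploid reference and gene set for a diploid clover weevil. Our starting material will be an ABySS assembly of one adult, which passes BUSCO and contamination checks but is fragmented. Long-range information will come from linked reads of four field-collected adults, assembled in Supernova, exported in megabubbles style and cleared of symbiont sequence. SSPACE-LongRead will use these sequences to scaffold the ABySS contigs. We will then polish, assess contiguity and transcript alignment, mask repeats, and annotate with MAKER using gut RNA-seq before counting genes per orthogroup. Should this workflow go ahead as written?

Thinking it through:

Contamination could add spurious digestive enzymes, but both inputs are screened. Gut RNA-seq favours gut genes, which suits this comparison. Fragmentation can split gene models, and scaffolding should help with that, provided the guide sequences represent each locus once.

Here they would not. Megabubbles output writes the two arms of a phased region as separate records, and four wild adults contribute up to eight haplotypes. SSPACE-LongRead will treat those records as long reads, without knowing which are alternatives for the same locus. Allelic contigs left in the ABySS assembly could be built into parallel scaffolds or joined in tandem, and conflicting guides could make unique regions look repeated. The starting BUSCO result offers limited comfort, because it predates scaffolding and samples conserved genes.

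Would anything downstream notice? Contiguity would improve, transcripts would align well, and polishing would leave redundant copies in place. MAKER could then annotate alleles as separate genes. Those would look like expansions of digestive enzyme families, exactly the biological result being sought. I think inflation is a serious risk, though its size depends on heterozygosity and on how the scaffolder resolves conflicts.

I would not proceed as written. I would scaffold with a single pseudohap export, from the best individual if the libraries are separate. Before annotation, I would purge remaining haplotigs using self-alignment and read depth from the ABySS adult, since separated alleles should show about half the depth of true paralogues. I would then repeat BUSCO on the final scaffolds, requiring low duplication and preserved completeness before counting genes.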